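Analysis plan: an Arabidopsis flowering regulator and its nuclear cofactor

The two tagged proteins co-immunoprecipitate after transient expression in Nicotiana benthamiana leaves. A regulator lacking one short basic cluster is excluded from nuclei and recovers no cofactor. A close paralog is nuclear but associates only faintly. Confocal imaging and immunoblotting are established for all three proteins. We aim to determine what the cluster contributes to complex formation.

The primary comparison will use point mutants that retain their own import. We will not base the conclusion on attaching a foreign nuclear localization signal (NLS) to the deletion, since a basic signal at any site might restore binding as well as transport.

We will first confirm that the cluster fits the four-residue classical monopartite core. Its third residue, the least important to importin, will be changed to alanine and, separately, to the paralog's residue as a milder alternative. Neither construct will carry an extra NLS. Both will be imaged and then immunoprecipitated alongside wild type and the deletion, with comparable inputs.

Reduced association in a nuclear mutant will be scored as evidence of a role beyond import, without implying direct contact or a function in Arabidopsis. Normal association will be scored only as tolerance of that substitution. Mislocalized mutants will be considered uninformative.

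As a secondary test, we will convert each candidate NLS of the paralog into the regulator's motif and verify unchanged localization. A gain will count as support. Failure will carry little weight, because adjacent domains may block access.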